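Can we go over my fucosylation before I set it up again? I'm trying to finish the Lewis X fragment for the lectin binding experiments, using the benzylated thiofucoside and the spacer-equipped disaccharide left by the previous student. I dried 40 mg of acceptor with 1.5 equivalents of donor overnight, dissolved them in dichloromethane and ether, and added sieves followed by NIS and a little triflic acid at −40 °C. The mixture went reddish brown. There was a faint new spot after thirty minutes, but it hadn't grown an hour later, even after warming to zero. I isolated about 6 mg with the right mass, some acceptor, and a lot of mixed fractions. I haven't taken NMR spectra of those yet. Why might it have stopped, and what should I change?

Most likely your donor was used up early. Benzylated thiofucosides activate very quickly, and with a hindered acceptor much ends up hydrolyzed or as the succinimide adduct, so warming achieves nothing. The reddish brown is just iodine and is normal.

First run TLC, MS and NMR on the mixed fractions, which may also hold more product.

1. Fucose hemiacetal or succinimide adduct supports my guess. Stir the acceptor over freshly activated sieves for an hour, add NIS (1.1 equivalents per donor) and TfOH (0.1 equivalents) at −40 °C, then add 2.5 equivalents of donor in solution over 30 minutes.
2. Intact donor means activation stalled, probably because the sieves consumed the acid. Use fresh NIS and acid-washed sieves, and measure the TfOH from a fresh stock solution.
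3. Altered acceptor implicates the spacer or a protecting group. Check the inherited material's identity by NMR and MS before any repeat, because a spacer containing an alkene or sulfur, probably even a thioacetate, can react with NIS. In that case, use a fucosyl imidate with catalytic TMSOTf. A thioacetate can also be spared by activating the donor alone with p-toluenesulfenyl chloride/AgOTf at −78 °C before adding the acceptor, though this reactive fucoside may not survive the wait.

The fucoside is also acid sensitive, so quench cold with triethylamine before the thiosulfate wash. Try 5 to 10 mg first. If it still stalls and the spacer is inert, switch to CuBr₂ and tetrabutylammonium bromide in dichloromethane/DMF at room temperature for a day or two, which is mild and strongly α-selective.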